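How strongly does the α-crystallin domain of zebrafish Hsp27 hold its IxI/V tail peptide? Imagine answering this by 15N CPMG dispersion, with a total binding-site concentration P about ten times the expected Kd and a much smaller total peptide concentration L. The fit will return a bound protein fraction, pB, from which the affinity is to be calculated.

Mass action gives pB ≈ L/(P + Kd), so Kd ≈ L/pB − P. Here L/pB is about eleven times Kd, so halving pB makes the apparent Kd about twelvefold larger. With human HSP27, fits assuming equal free and bound R2 overshoot by roughly that much despite correct shifts, likely because bound conformations interconvert. Other domains may behave differently, so titrate yours to near saturation. If peaks stay weak and the affinities disagree, verify P and L, fix pB using the first equation and the titration Kd, and float bound R2.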